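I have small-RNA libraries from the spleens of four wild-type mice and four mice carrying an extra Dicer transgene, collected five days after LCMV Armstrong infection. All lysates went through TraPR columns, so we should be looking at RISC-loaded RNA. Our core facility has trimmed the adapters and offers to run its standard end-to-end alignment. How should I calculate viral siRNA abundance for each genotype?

Ask for local alignment, because you need to see an extra base. Infected spleen contains abundant viral 5′-end fragments bearing a non-templated G. They appear largely Dicer-independent, survive TraPR and spill from 20 nt into the 21–23-nt window. End-to-end alignment drops them or hides the G as a mismatch.

1. Map 18–32-nt reads to mouse plus complete viral segments, counting multimappers once. Allow three soft-clipped bases at most, and include them in read length.
2. Flag reads beginning at either end of either segment with the extra 5′ G. Reverse-strand records show a trailing C. Check whether your reference already contains this base.
3. Keep all other terminal reads, because likely siRNAs concentrate there.
4. Calculate 1,000,000 × unflagged 21–23-nt viral reads from both strands ÷ host miRNA reads.
5. Repeat with flagged 21–23-nt reads included. Report both values, since the inflation is not well established and exclusion may cost some true siRNAs.

Unless both strands peak near 22 nt, describe either genotype's signal only as candidate siRNA-sized reads.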